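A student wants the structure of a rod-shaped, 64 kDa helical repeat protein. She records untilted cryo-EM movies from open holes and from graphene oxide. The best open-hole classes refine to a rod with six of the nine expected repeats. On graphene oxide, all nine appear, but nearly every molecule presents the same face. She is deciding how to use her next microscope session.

The six-repeat map came only from the best classes, so it may conceal intact rods.

**What should she try first?** She should restore all open-hole particles, remove the dominant short classes, and repeatedly classify the remainder in 2D with more classes. Sorting in 3D may be less accurate.

**What should she merge?** Detailed nine-repeat classes can join the graphene oxide particles if their orientations are complementary. Evidence is thin, so she must check.

**What if no new views emerge?** She should test 30–35° tilts, which sacrifice signal but sometimes improve small-protein maps.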